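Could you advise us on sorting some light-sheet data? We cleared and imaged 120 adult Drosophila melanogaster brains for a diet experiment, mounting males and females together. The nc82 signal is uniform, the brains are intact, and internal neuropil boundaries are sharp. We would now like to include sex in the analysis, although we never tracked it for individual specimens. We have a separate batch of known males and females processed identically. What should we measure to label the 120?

The usual first choice is DA1 volume, but glomeruli separate the sexes less cleanly than the protocerebrum does. Open raw slices from your known brains at equivalent depths. Look first for the male's broader ring around the mushroom body peduncle, thicker arch above the central complex, and larger lateral junction between them. Then check the enlarged pars intercerebralis region at the dorsal midline. No registration is needed, and informed observers can approach 100% accuracy. That expectation comes from confocal images, so confirm it blind on unused, known-sex cleared brains before labeling your 120.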